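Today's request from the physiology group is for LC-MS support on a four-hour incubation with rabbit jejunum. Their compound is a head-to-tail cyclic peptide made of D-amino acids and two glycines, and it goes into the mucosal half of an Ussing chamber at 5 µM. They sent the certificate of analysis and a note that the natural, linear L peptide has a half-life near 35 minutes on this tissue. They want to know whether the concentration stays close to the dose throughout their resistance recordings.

Seeing glycines in a D peptide makes me stop and ask where they sit. Glycine has no handedness, and when it occupies a free end of the chain, intestinal exopeptidases can take it off even though the rest is D. Survival may then be just double that of the L peptide, with another fragment taking the lead. Reports on this conflict, so anyone with such a chain should run a short time course to find out.

Here the backbone is closed head to tail. Both glycines are bonded on either side, and the ring has no terminus for those enzymes to work on. I therefore have no grounds for turning their 35 minutes into a 70-minute forecast. Expecting most of the compound to persist is reasonable, and our normal exposure check will do.

First, I will tune on the intact ring and make matrix-matched calibrators from 0.5 to 6 µM, which puts the expected readings comfortably inside the curve.

Next, I will ask for an aliquot from each chamber just after mixing and then hourly. The same schedule will apply to a dosed chamber containing only buffer, since even a stable compound can bind to plastic.

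Each aliquot will go straight into cold quench solution containing internal standard. I will spin the samples, dilute samples and calibrators identically, and run them with blanks and quality controls.

Then I will calculate recovery as 100 × concentration at each time ÷ starting concentration, allowing for any volume changes. We will agree beforehand on what counts as close to the dose, and I will suggest within 15%.

Finally, if recovery stays in that window, I will tell them that the nominal concentration describes their recordings. If it drifts, I will give them the measured values alongside the buffer control. I see no need to order end-trimmed fragment standards.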